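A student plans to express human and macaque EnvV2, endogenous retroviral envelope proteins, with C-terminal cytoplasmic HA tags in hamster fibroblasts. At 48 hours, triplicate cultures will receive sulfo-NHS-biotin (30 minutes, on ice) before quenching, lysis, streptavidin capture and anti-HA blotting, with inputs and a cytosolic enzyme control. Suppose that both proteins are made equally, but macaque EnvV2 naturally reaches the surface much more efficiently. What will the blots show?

A newly made EnvV2 molecule enters the endoplasmic reticulum, folds, acquires glycans and trimerises. If it passes quality control, it travels through the Golgi, where furin may cut it into surface (SU) and transmembrane (TM) subunits. The HA tag stays with TM, so the antibody sees precursor and TM, but not free SU. Shedding of SU would therefore leave the tag in the cell.

At 48 hours the molecule is either exposed at the surface or still inside. Chilling largely halts delivery and endocytosis, so it stays put during the 30 minutes of labelling. The charged reagent modifies exposed lysines, and quenching prevents internal molecules from being labelled at lysis. Different lysine accessibility could bias recovery, but one biotin can suffice for capture, and such closely related proteins are unlikely to differ enough to erase a large difference in surface abundance.

The host cell might have a more eventful two days. Macaque EnvV2 can be fusogenic, and if these fibroblasts carry a usable receptor, they could form syncytia that leak or detach during washing. Leakage would inflate the macaque signal, while detachment would reduce it. Either would need to be extensive to change the comparison, and nothing given suggests that it is. Leakage would also put the cytosolic enzyme in the captured fraction, while cell loss would weaken the inputs and be visible under the microscope.

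The blots should therefore show comparable total HA signal in the inputs and a much stronger macaque signal in the streptavidin fraction, with human EnvV2 faint or undetectable. The cytosolic enzyme should appear in the inputs and be essentially absent after capture. Where cleavage occurs, surface signal will include the smaller TM band, and the macaque input may contain proportionally more of it, so precursor and TM should be summed when comparing captured protein with input.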